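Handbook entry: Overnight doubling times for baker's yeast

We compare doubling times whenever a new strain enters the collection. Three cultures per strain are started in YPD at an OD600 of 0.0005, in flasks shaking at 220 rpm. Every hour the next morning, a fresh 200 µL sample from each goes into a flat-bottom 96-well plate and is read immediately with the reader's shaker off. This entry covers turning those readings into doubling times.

1. Confirm where the cells grew. Yeast started this thinly in unshaken wells settle and form separate microcolonies, which make replicate curves disagree. These cultures grow suspended in flasks and are read before settling, so keep the usual inoculum.
2. Subtract the medium blank, because the broth and plate contribute to each reading.
3. Fit ln(OD) against time, using exponential-phase points within the reader's linear range, because that slope is the growth rate.
4. Divide ln 2 by each slope to get the doubling time. Report the mean and standard deviation across flasks, since they are the independent replicates.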